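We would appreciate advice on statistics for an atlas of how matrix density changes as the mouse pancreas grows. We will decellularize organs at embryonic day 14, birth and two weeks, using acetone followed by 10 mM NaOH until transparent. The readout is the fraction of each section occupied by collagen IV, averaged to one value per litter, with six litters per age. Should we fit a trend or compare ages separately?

Treating littermates as independent is the common trap, and you avoid it by using one value per litter.

Either analysis, though, assumes that preparation distorts all groups alike. When specimens grow sturdier along the axis under study, stripping out their support compresses one end of the series most, creating a trend of its own.

Your axis is age. Embryonic and newborn scaffolds collapse on losing their cells, probably for lack of mature matrix, whereas two-week tissue is less affected. The same collagen squeezed into less area reads as higher density, so you could report that matrix thins out during growth when processing produced the slope. No model can separate those effects from these data alone.

Prevent the collapse by crosslinking the intact organs before acetone. Use fresh 5 mM EDC in 0.1 M MES, pH 4.7, for 5 minutes at room temperature with agitation, and rinse thoroughly. Apply it at all three ages so that it does not become another difference between groups. It preserves lobules and basement membranes as judged by eye, but your readout is numerical, so reserve a native organ from every litter. Compare ages separately at first, and fit a trend only if scaffolds track native values at each one.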